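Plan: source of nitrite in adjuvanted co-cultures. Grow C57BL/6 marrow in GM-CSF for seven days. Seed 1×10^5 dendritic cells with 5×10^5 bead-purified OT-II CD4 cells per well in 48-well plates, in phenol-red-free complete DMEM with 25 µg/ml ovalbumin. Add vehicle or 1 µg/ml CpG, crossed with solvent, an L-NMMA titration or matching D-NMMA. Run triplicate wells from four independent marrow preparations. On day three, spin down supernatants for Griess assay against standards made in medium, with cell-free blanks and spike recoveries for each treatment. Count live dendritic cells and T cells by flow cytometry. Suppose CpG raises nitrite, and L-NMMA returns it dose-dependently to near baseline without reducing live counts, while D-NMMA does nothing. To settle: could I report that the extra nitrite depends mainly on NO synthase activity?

The claim rests on the inhibitor lowering nitrite for the right reason, so I want to consider how else the signal could fall. My first thought is interference with the Griess reaction. Nitroarginine inhibitors can complicate some nitrite and nitrate assays, but L-NMMA has no nitro group. Treatment-specific blanks and spike recoveries would also reveal added colour or suppressed detection, while standards in phenol-red-free medium account for the background.

Next I wonder whether L-NMMA could simply remove the producing cells. The live counts argue against that for both populations. T cells might even become more numerous, since nitric oxide restrains their proliferation, but that would hardly explain nitrite disappearing. A nonspecific effect of adding an arginine analogue also seems unlikely when matching D-NMMA does nothing. L-NMMA can compete with arginine for uptake, which the D form might not mimic, but lowering nitrite by restricting the enzyme's substrate would still point to NO synthase. The roughly 0.4 millimolar arginine in DMEM could blunt a competitive inhibitor, yet the return to near baseline shows that the titration reached far enough.

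I also note that the Griess assay misses nitric oxide that ends up as nitrate. That would matter for estimating total production, but your statement concerns nitrite itself. Likewise, GM-CSF marrow cultures contain macrophages alongside dendritic cells, T cell cytokines may help induce the enzyme, and L-NMMA inhibits all three isoforms. These points would complicate naming the producing cell or isoform, and your wording does neither. An independent source, such as contaminating bacteria reducing nitrate, fits poorly because DMEM contains little nitrate and that route should not respond selectively to L-NMMA.

I would go ahead as planned and, given those results, report that the extra nitrite depends mainly on NO synthase activity. The risk of this being misleading looks low, and I am quite confident because the suppression is dose-dependent, stereospecific and nearly complete, with cell loss and assay interference both checked.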